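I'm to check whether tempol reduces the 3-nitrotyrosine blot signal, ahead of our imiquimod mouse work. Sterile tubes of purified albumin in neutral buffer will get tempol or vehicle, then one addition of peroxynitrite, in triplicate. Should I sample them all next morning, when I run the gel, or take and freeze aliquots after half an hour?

A single late reading makes me pause, because early differences can close. In blood cultures, low oxygen suppresses natural killer cells' granule release at first, yet it matches controls after a week. Inflamed mouse skin loses tempol's effect on nitration by 24 hours, probably through turnover and renewed damage, so there I'd collect 30 minutes after injection.

But closing the gap requires something to remove nitrated protein or make more. My tubes contain no cells, and peroxynitrite decomposes within seconds at neutral pH. The modification is covalent and stable, so any difference will still be there tomorrow. I'll sample everything next morning and load equal amounts of albumin.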